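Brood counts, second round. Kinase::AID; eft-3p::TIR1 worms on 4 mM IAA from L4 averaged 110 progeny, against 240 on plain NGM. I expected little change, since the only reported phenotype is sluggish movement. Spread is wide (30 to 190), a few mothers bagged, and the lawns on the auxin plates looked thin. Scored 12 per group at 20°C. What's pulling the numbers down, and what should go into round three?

My best bet is the plates: 4 mM IAA slows bacterial growth, and underfed mothers have small, variable broods and bag. Next is a real egg-laying defect, plausible if the kinase acts in muscle or neurons. Direct auxin or ethanol effects come third. Plain NGM alone can't separate these.

For round three:

1. Drop to 1 mM IAA, which is usually enough, and confirm depletion. Match the ethanol in controls (0.25% from a 400 mM stock) and keep plates dark.
2. Seed every plate with equal volumes of the same 10× concentrated OP50, so food doesn't depend on growth.
3. Run the degron strain and the TIR1-only parent, each with and without auxin. A drop in both implicates the treatment, while a drop only in the degron strain implicates the kinase.
4. Single 15 to 20 L4s per group and transfer daily until laying stops. Record dead eggs and bagging, and analyze broods with and without bagged mothers.

First, check whether your lowest counts came from the baggers, since early death could explain much of the spread. If bagging persists on good lawns, count retained eggs in day 1 adults. Many more than the usual 10 to 15, especially late-stage embryos, indicates a laying defect.

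If only the degron strain drops and laying is normal, check whether the kinase is also being lost from germ cells. Although meant to be somatic, eft-3p::TIR1 can deplete there too, though not in every setup.

If you need 4 mM for depletion, try water-soluble K-NAA with the same controls.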